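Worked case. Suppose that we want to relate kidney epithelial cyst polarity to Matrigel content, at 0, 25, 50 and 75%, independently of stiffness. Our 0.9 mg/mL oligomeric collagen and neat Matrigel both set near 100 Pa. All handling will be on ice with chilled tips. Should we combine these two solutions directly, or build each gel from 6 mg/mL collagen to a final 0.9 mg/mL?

Premature gelling is the familiar concern, but cold handling covers it for both routes.

The routes differ in whether adding one structural component displaces the other. Displacement leaves two thinned networks, and a thinned network gives up a greater share of its stiffness than of its mass.

Direct mixing leaves just 0.23 mg/mL collagen in the last gel. A polarity change caused by weak support could then be reported as a response to laminin.

Equal-stiffness stocks of this kind give blends that keep their modulus at about 25% Matrigel and fall below both parents at 50–75%. Dilution and poorer fibril connectivity probably overwhelm any gain from filling pores. Choose the concentrated stock. For each millilitre, use 150 µL of collagen and the required Matrigel, making up the rest with neutraliser and buffer. Matrigel may now stiffen the gel, so measure each formulation in triplicate, at 1 Hz and 1% strain after 30 minutes at 37 °C, before calling the series matched.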